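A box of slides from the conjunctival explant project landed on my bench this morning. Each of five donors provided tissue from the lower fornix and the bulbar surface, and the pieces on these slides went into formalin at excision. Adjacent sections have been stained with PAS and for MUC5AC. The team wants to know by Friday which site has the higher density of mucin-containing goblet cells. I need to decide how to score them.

The word "explant" made me pause, because outgrowths kept in culture can retain their staining long after MUC5AC expression has collapsed. If someone wanted proof of ongoing synthesis in those, I would need RNA, blots and mucin measurements over time. But these pieces were fixed as they were removed. They never spent time in a dish, so the stain shows the goblet cells as they were in the eye. I can do routine histological counts.

I will mask the labels and select well-oriented sections, spaced far enough apart to avoid meeting the same cell twice. Along intact epithelium, I will count PAS-positive cells with goblet morphology and divide by the length of basement membrane in millimeters. The neighboring MUC5AC sections will confirm their identity. Because the distribution is patchy, I will sample at regular intervals from a random start.

Each donor then gets one mean per site. On Friday I will show the five pairs, with the average difference and its uncertainty, and read that directly as the difference in goblet cell density.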